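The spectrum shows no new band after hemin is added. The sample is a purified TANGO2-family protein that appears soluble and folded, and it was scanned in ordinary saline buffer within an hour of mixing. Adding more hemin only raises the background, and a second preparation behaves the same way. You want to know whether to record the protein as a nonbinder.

The result may be a false negative. With ferric hemin, these proteins can remain without a visible Soret band for over four hours, and repeating a brief assay at higher concentrations leaves that problem in place. Reducing conditions can speed up and strengthen the signal.

To check, combine 10 µM protein lacking a His-tag with 10 µM fresh hemin in two tubes, one containing 5 mm-fresh dithiothreitol (DTT), meaning a freshly prepared final concentration of 5 mM. Keep both dark at 20 °C. Record 300–600 nm spectra at zero, at 30 minutes, and every hour through six hours. Subtract buffer-corrected protein-only and hemin-only controls matched for age and DTT, which itself affects heme.

If a band rises near 412 nm, use the better condition and its plateau time for titration, then confirm binding independently. If none rises, try sodium dithionite without oxygen. Timing is poorly established across the family, so continue if the signal is still climbing.

If you cannot repeat the assay, state the conditions that gave no peak and say that slow or reductant-dependent binding was not tested.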